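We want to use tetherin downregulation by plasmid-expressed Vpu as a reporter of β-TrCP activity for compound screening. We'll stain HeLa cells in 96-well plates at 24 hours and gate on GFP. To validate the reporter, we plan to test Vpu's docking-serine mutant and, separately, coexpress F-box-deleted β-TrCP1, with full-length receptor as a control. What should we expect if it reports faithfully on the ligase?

Notice where your two tests act: one destroys a binding site, and the other covers that same site. Either can shut out any partner that docks there, so they can agree whichever partner does the work.

Here the site is Vpu's serine motif. Expect both treatments to leave more tetherin on the surface, but expect that even if your readout doesn't need β-TrCP. You could therefore approve a reporter that misses real ligase inhibitors. An inert full-length control won't help, because the intact receptor might let go while the fragment stays bound, although that explanation is untested.

Your validation can establish only motif dependence. Labs disagree about whether Vpu needs β-TrCP to counter tetherin, so test the endogenous ligase in your screening line. Knock out both β-TrCP1 and β-TrCP2, then compare wild-type Vpu with the mutant in parental, knockout and receptor add-back cells. Within each, divide surface tetherin with Vpu by that without it, since losing the receptor can shift the baseline. Don't settle for siRNA, as activity that survives knockdown may still need the ligase.

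If wild type still beats the mutant after knockout, part of your signal reports something else. Start screening if it falls to the mutant's level and recovers on add-back.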